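Something that happens late is indistinguishable from something that cannot happen, if I stop looking at the normal time. My reading offers an example in mice with defective uterine glands and sluggish progesterone responses. Given on the standard day, the implantation signal LIF seems unable to rescue pregnancy. The uterus is simply behind schedule, and a dose one day later lets embryos attach.

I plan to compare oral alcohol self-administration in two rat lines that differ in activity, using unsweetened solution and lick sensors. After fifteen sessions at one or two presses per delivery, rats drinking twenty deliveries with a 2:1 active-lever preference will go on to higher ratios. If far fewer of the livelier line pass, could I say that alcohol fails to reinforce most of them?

My design also gives every subject the same deadline, so it could convert a lag into a deficit. Session fifteen is my standard injection day, and lever discrimination is my receptivity. With nicotine, some rats consume substantial amounts but discriminate only during escalation, probably because precision is unnecessary until then. I can only suspect this for alcohol, but it would undermine my claim. Unlike the mice, my rats might need harder work as well as another day.

I'll run concurrent water controls for each line, in place of saline, and use the upper 95% confidence limit of their mean instead of twenty deliveries. Drinkers above it will enter escalation even without a preference. Any reaching 2:1 in my predefined window will count as late acquirers, and only then will I compare the lines.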